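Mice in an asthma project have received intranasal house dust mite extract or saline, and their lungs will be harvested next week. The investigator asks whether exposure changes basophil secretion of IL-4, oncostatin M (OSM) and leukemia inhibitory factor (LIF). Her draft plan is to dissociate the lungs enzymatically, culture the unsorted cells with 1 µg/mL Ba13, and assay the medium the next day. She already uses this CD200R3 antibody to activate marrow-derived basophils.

**1. Which two parts of her plan should change, and why?**

Above all, she should replace Ba13 with MAR-1, an antibody against FcεRIα. Success in marrow cultures may not transfer to digested lung, where her Ba13 dose can produce no detectable release despite basophil Cd200r3 expression. MAR-1 can elicit all three proteins without priming, so even the saline group should respond.

She should also sample at 3 hours. Waiting a day preserves the IL-4 and OSM responses, but loses the LIF signal and allows background to build.

**2. What should she do on harvest day?**

She perfuses each lung, minces it, and places it in supplemented DMEM with 1.6 mg/mL collagenase IV plus 100 µg/mL DNase I at 37°C. After 30 minutes she passes it through an 18-gauge needle, then incubates for 15 more. She strains the suspension at 70 µm, lyses erythrocytes and reserves a sample for flow cytometry.

Next she dispenses one million cells per well into 96-well plates, in 200 µL of DMEM with serum. Each mouse gets unstimulated wells, isotype wells and wells with 1 µg/mL MAR-1. Three hours later she removes the supernatants for ELISA.

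Because this advice rests on little evidence and other laboratories have had mixed outcomes, she should keep a few Ba13 wells to test it herself.

**3. Would more OSM in the exposed group prove that its basophils respond more strongly?**

It would not be enough. Dust mite exposure can raise basal as well as stimulated OSM, even without extra basophils. She should confirm that IL-4 exceeds isotype, compare OSM with each group's own isotype values, and count basophils and c-Kit-positive mast cells in the reserved samples. Neutrophils might also supply OSM, and MAR-1 can engage certain Fcγ receptors. Only removing or purifying the basophils would settle the source.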